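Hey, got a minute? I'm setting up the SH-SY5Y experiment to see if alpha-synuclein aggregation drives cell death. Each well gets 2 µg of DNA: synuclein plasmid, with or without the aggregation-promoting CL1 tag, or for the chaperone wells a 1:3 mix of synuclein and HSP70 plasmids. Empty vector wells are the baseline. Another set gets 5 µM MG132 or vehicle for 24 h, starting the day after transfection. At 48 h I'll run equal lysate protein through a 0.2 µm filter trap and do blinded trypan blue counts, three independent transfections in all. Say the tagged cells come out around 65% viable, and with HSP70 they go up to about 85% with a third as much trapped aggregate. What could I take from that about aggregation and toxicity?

My first thought is to check whether the wells being compared make the same amount of synuclein. With total DNA fixed at 2 µg, the tagged-only wells get 2 µg of synuclein plasmid, while a 1:3 mix gives the HSP70 wells just 0.5 µg. So adding the chaperone also cuts the synuclein gene dose to a quarter.

Is that enough to explain the result? Expression needn't scale exactly with DNA, but I'd expect a substantial fall, and aggregation usually depends steeply on concentration. A quarter of the plasmid could easily give a third of the trapped material and lift viability from 65% to 85%, even if HSP70 did nothing. Loading equal lysate protein doesn't correct this, because it matches total cellular protein and leaves the synuclein difference intact.

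I also wonder whether MG132 could supply independent support. It should slow the clearance of CL1-tagged protein, so it can raise abundance along with aggregation, and 5 µM for 24 hours can kill an appreciable share of SH-SY5Y cells by itself. Extra death there wouldn't single out aggregates either. Similarly, HSP70 can suppress cell death directly, so even a real rescue could have another explanation.

From those numbers, I could only say that wells given less synuclein plasmid plus HSP70 had less aggregate and less death. I couldn't conclude that HSP70 protects or that aggregation drives toxicity, and the lower dose is the simplest explanation. I'd compare 0.5 µg synuclein plus 1.5 µg HSP70 against 0.5 µg synuclein plus 1.5 µg empty vector or an inert expression plasmid, then blot for total synuclein, including the insoluble fraction. I'd also include empty-vector wells with MG132. If HSP70 still lowers aggregate and death at comparable synuclein levels, that would support a link between aggregation and toxicity, though it wouldn't prove that the trapped species does the killing.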